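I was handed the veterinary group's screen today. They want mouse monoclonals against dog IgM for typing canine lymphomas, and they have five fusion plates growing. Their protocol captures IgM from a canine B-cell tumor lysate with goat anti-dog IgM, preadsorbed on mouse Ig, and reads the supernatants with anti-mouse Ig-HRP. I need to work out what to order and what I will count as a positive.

What could keep mouse antibody on this plate besides antigen? The coat could. Anti-human IgM sera can bind mouse IgM despite adsorption, and anti-dog serum may do likewise, making any IgM secretor look excellent. That is an extrapolation, so I will check it with irrelevant mouse IgM, leaving out the lysate.

I will order protein G-HRP to read duplicate plates for IgG only, plus F(ab')2 anti-dog IgM so that protein G has no goat Fc to bind. My first picks must need lysate and show up with both detectors. I will isotype the other hits in case weak IgGs are among them.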